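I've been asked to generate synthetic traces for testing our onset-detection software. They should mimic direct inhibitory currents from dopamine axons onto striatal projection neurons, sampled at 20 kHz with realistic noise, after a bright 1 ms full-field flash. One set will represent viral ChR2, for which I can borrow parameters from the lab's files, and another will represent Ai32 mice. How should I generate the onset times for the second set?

I am converting one timing distribution into another, and there are two easy ways to make events later. Multiplying every time stretches the spread along with the mean. Adding a constant moves the mean and leaves the spread untouched. The right choice depends on whether the extra wait varies between trials.

The extra wait here probably comes from reporter axons carrying less opsin and charging more slowly. A bright flash plausibly still fires them reliably, and many axons contribute to each current. If I multiplied, I would build in scatter that real cells aren't known to have, and might pass a detector too coarse to measure their true jitter.

What is known for this connection is that reporter expression can lengthen latency with no detectable rise in jitter. I'll therefore draw onsets from the viral distribution and add one fixed offset, so that SD(L + c) = SD(L). Its size has to come from a few pilot Ai32 recordings under matched light. The software should then recover a later mean and the same small standard deviation from single sweeps.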